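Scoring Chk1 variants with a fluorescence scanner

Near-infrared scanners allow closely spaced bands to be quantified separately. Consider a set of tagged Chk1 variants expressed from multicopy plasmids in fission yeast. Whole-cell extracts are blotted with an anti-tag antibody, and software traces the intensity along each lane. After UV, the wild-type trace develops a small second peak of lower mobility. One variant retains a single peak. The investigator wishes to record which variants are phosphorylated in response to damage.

A clear induced peak can be accepted as positive, but a single peak leaves the question open. The shifted fraction is smaller with multicopy expression than with an integrated gene, and a mutation can reduce it until it disappears into the edge of the main band. The wild-type trace demonstrates detection only at the wild-type level. Every apparent negative therefore requires enrichment and phospho-specific detection.

1. Prepare untreated and irradiated cultures of the variant, wild type, S345A and empty vector. Deliver 100 J/m² on filters, then return the cells to medium until wild-type phosphorylation is strong.
2. Bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, containing orthovanadate and protease inhibitors. Remove debris at low speed.
3. Rotate 10 mg of protein in 500 µL for one hour at 4°C with mouse anti-tag antibody, titrated to deplete Chk1. Continue for another hour with 50 µL of protein A beads.
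4. Wash three times with lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. Resolve two 55 µL portions on 8% gels. Probe one blot for fission yeast Chk1 phospho-S345 and the other with rabbit anti-tag antibody.

A reproducible induced phospho-band is positive regardless of intensity. Record "no detectable S345 phosphorylation" only when the band is missing, tag recovery is comparable to wild type, wild type responds and the negative controls give no phospho-signal. Poor recovery leaves the variant unresolved, and other sites remain untested.

This procedure has had little validation, and its gain in sensitivity is unmeasured. Compare each call with UV survival or checkpoint delay. A functional variant that scores negative should raise doubts about sensitivity, although function cannot substitute for the blot.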